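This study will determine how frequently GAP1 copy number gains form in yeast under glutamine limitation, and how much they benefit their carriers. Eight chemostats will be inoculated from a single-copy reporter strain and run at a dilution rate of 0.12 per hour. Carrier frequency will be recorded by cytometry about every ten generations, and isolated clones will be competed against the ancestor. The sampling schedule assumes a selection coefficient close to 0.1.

The primary analysis will infer both parameters per replicate from simulations of the chemostat itself, including start-up, glutamine consumption, and random births, losses and mutations. Wright–Fisher inference will be secondary. Under selection this strong it estimates fitness well but overstates formation about fourfold, with misleading credible regions, even when population size is matched and curves agree. Because that figure has limited support, we will fit both models to synthetic chemostat trajectories with known parameters and tabulate rate bias and interval coverage. Clone competitions will count as validation of fitness only.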